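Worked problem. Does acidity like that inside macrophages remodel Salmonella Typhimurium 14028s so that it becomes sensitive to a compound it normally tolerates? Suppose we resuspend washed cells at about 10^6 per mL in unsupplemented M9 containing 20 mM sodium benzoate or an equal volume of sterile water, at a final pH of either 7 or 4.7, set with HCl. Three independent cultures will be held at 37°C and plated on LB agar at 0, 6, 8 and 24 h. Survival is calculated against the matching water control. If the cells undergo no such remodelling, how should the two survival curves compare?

The comparison depends on whether the cells face the same chemical challenge at both pH values, so start with the benzoate itself. Benzoic acid has a pKa of about 4.2, and it is the uncharged form that readily crosses membranes. At pH 7, roughly 0.16% of your 20 mM is uncharged, or 0.03 mM. At pH 4.7, roughly 24% is, or nearly 5 mM. That is about a 150-fold difference in the permeant species with no change in the bacteria.

Once inside the near-neutral cytoplasm, the acid dissociates, releasing protons and accumulating as benzoate. Holding an internal pH near 7.5 would imply an impossible, molar-level accumulation, so the internal pH must instead fall substantially towards that outside. Cells in M9 without a carbon source have little energy to resist this or repair damage. This is how benzoate preserves acidic foods, and several millimolar free acid is well within its active range.

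You might hope that the matching water control removes the effect, but it only accounts for starvation and external acidity. Protons from HCl cross membranes poorly, and Salmonella tolerates pH 4.7 fairly well. The acid carried inside by benzoate occurs only in the treated tube, so it remains in your ratio.

Even without remodelling, then, the curves should separate. Relative survival at pH 7 should stay near 100%, while at pH 4.7 it should fall progressively, most clearly by 24 h, although the extent of killing needs measuring. That result would not demonstrate acquired sensitivity. To test for remodelling, pre-incubate cells at pH 4.7 or 7 without benzoate, wash them, and challenge both briefly under identical pH and benzoate conditions, each with its own water control. Alternatively, use a compound whose charge and activity do not change across this pH range.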